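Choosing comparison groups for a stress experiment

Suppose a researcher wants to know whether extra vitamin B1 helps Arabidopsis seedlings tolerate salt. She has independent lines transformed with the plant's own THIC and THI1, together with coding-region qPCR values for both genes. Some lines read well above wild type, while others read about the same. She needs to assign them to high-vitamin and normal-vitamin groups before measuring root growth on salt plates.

Measure the vitamin in every line before assigning any group. Use LC–MS/MS to resolve free thiamin, thiamin monophosphate and thiamin pyrophosphate (TPP), and add their molar amounts to obtain total B1. From the same harvest, assay transcribed regions unique to each transgene, verifying that wild type gives no product.

Grouping by the existing qPCR could place thiamin-rich plants among the controls and conceal a real effect. A line with unremarkable totals for both genes can exceed wild-type free thiamin more than tenfold. The endogenous genes seem to be turned down, offsetting the added transcripts. THIC responds to TPP through a riboswitch, but even THI1, without one, can decline. Evidence for this offset is indirect, and an assay of endogenous-only untranslated regions can check it.

Treat a transformant as an inactive control only if it lacks transgene transcripts and has wild-type metabolites. Then relate root growth to free thiamin and total B1 separately. About nine tenths of normal seedling B1 is TPP, so a tenfold gain in free thiamin changes the total only modestly.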